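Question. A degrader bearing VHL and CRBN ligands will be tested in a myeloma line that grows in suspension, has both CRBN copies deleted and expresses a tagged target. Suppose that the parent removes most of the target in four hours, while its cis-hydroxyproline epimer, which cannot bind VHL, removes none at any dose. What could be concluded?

Model answer. The design disables one of two apparent routes and scores their common outcome. A surviving route can hide such a loss, as when the protein vinculin stays closed through its second internal contact after the first is weakened.

With dual-ligase degraders, the epimer can keep pace with the parent through CRBN, probably helped by greater intracellular exposure, so that VHL is underestimated. This requires working CRBN. These cells have none, and no amount of extra compound can recruit a missing ligase.

The molecule therefore acts here as a single-ligase degrader, and the epimer is a valid yes-or-no control. Read the comparison in the ordinary way: the parent's degradation of the target in this line depends on recruiting VHL.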